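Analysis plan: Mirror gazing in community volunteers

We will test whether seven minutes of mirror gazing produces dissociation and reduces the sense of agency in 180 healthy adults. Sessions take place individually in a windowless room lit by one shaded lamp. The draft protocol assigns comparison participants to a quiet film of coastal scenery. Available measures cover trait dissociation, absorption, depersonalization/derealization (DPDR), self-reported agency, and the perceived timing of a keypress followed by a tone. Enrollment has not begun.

The main amendment is to make reading the control. Passively watching scenery alone in dim light can itself raise DPDR at average and high trait levels. The draft would therefore compare two inductions and could miss a real effect.

1. We will randomize equally to mirror, film, and reading, with identical room, lighting, and duration. Readers will see a neutral article on the history of mosaics and hear, "Please read this article until I ask you to stop." Mirror instructions will omit warnings about facial illusions, which bring no consistent benefit.

2. Trait dissociation will be assessed several days earlier, beyond the induction's influence.

3. DPDR and absorption will be scored separately at baseline, after induction, and after the timing task. That task will be brief and immediate, because effects can wear off in roughly ten minutes.

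4. For average and high dissociators, we predict increased DPDR after mirror and film, little change after reading, and increased absorption in all arms. Low dissociators may show no DPDR change.

5. Each state will be modeled as score ~ condition * time * trait + (1 | participant). In the order reading, film, mirror, the planned contrasts on change will be (−2, 1, 1) and (0, −1, 1).

6. We will estimate the readers' own change at the trait mean and one standard deviation on either side. If their DPDR increases, a null group difference will not be taken to mean that dissociation has no effect.

7. The same contrasts will be applied to questionnaire agency and to keypress shifts toward the tone, both raw and baseline-corrected. Smaller shifts indicate less agency. High dissociators may report reduced agency in any arm.

Support for this design is limited and comes mainly from students, and the timing effect is tentative. Step 6 will check whether reading works as intended in our volunteers.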